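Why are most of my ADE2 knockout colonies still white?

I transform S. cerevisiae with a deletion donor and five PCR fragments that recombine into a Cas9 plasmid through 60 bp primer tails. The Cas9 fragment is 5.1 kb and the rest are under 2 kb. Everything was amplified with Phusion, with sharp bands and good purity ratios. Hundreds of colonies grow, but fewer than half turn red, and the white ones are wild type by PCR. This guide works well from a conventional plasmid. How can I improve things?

I would first check whether the Cas9 fragment really has both overlaps. Long PCR products can have incomplete ends, and 60 bp missing from 5.1 kb will show up on neither your gel nor your spectrophotometer. Yeast can still circularize the marker and origin, probably by end joining, which gives you a healthy white colony with no Cas9.

1. For each fragment, design two primers of about 20 nucleotides that match the outermost bases of the overlaps. Leave your long primers in the freezer, because they would put the missing sequence back and give a false pass.
2. Use each purified fragment, diluted, as template for its short primers. Add a no-template tube and a correctly assembled plasmid if you can get one.
3. A band from the plasmid but none from the fragment points to incomplete ends. No band from either means the test needs troubleshooting. A band from the fragment tells you that at least some copies are whole.
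4. Go back to the original template, make any failing fragment with a different polymerase, and test it again. This is the change most likely to help, so try it before adding spare bases to primers or halving the cassette. PrimeSTAR GXL is a sensible start despite its higher stated error rate. Phusion can stay for donors and anything that passes.
5. Transform around 50 fmol of each verified plasmid fragment plus 500–1000 ng of each donor fragment.
6. Divide edited colonies by all colonies. In the white ones, run PCR across every plasmid junction. If the two junctions flanking one fragment keep disappearing, remake that fragment.
7. Sequence any plasmid you plan to use again.

Expect some white colonies even afterwards. This advice rests on limited evidence, with the truncation inferred from PCR and its cause unknown, so transform the old and new preparations side by side. If you only need one red clone, you can simply pick it and confirm it.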